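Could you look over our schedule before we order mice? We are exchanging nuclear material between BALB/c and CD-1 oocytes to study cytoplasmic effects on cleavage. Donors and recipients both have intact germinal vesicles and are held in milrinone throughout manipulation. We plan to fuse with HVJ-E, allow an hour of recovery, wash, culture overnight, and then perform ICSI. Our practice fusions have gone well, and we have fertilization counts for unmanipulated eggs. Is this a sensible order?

Yes, keep that order. Waiting before ICSI becomes a concern when spindles are exchanged at metaphase II. Those eggs are poised for activation, so handling and fusion can send them into anaphase without sperm, and injecting beforehand may help. Reports on that benefit are mixed, so check it locally if you ever work at that stage.

Your oocytes have intact germinal vesicles and are held in prophase I. They have no metaphase II arrest to lose during fusion, and they must mature before they can be fertilized normally. Proceed as follows.

1. Select fully grown oocytes and remove their cumulus cells. Set some aside as controls, giving them the same time in milrinone.
2. Place the rest in your usual manipulation medium with cytochalasin and milrinone. Open the zona and remove each recipient's germinal vesicle.
3. Aspirate a donor germinal vesicle with little surrounding cytoplasm, expose it briefly to HVJ-E, and seat it under the recipient's zona against the membrane.
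4. Allow your planned hour of recovery, and record which pairs have fused.
5. Wash out both drugs thoroughly and culture overnight in maturation medium.
6. Select oocytes that have extruded a first polar body, and inject them and the matured controls with the same sperm preparation.
7. About six to eight hours later, count zygotes with two pronuclei and a second polar body. Score cleavage the following day.

Report fusion per attempted pair, maturation per fused oocyte, and normal fertilization per injected oocyte, so that you can see where any losses occur. Use the controls matured in vitro as your baseline, because denuding and culture can themselves reduce developmental competence. Include transfers within each strain as well, which will help you separate the effect of foreign cytoplasm from the effect of surgery.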